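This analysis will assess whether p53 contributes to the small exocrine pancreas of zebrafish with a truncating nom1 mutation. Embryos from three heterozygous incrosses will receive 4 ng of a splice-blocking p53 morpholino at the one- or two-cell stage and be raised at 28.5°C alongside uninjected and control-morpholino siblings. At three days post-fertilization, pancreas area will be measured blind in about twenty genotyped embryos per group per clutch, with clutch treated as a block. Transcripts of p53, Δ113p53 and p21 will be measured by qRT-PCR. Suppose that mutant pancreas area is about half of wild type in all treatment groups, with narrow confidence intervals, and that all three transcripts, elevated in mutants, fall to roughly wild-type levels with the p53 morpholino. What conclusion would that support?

My main question is whether enough p53 activity survives the morpholino to hide a rescue. Four nanograms is roughly half a picomole, a vast excess over the target transcript, but it is spread through a growing embryo, and knockdown often weakens after about three to five days. A splice blocker also spares maternal mRNA. That supply largely decays within the first day, though, whereas the exocrine pancreas expands mostly from the second day onward.

The transcripts tell me whether the knockdown lasted. Both Δ113p53 and p21 are p53 targets, and Δ113p53 is a particularly sensitive reporter of its activity. If they are near wild-type levels at three days, when the morpholino should be weakest, suppression was probably at least as good during the preceding growth. Some basal p53 remains, but wild-type embryos grow a normal pancreas with that much. If excess p53 caused much of the deficit, removing most of it should move the area from 50% to perhaps 70% or more of normal, which narrow intervals from about sixty embryos per group would reveal. To hide that, a small remnant would have to inhibit growth as fully as the entire induced response.

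I also consider that the pancreas is roughly a percent or less of the embryo, so whole-embryo RNA could miss activity persisting there. However, morpholino injected at the one- or two-cell stage distributes widely, and the stressed tissues producing the elevated signal evidently responded. I see little reason for the pancreas alone to escape completely in three clutches.

I would conclude that the nom1 mutation activates p53, but that the small exocrine pancreas at three days arises largely independently of that activation. A tp53-null cross would extend the claim to complete loss of p53, and I would expect the pancreas to stay small there too.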